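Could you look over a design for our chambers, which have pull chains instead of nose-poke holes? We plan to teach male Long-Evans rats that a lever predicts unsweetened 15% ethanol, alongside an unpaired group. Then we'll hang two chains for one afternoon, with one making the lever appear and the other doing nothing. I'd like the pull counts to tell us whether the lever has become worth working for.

Reserve about four days. When rats like yours nose-poke for an ethanol lever, the first test can show no preference, even after a short introduction to the holes. It appears in only some subsequent sessions and is limited to sign-trackers, the rats that engage the lever in training. That timing is unproven for chains, and results aren't uniform across labs, with food cues commonly succeeding in one sitting. Still, a blank afternoon would tell you little, so start here.

1. Pick out the sign-trackers before testing, and settle your comparisons and multiple-test correction.
2. Swap the fluid port for the lever and hang a chain on each side.
3. Run both groups daily with no ethanol. Extend the lever for 2.5 seconds after each of the first three active pulls, then after every two on average.
4. End each session 30 minutes after the first active pull, or at 60 minutes if there is none.
5. Check when preference appears by plotting active minus inactive pulls by day and group, with confidence intervals. Give sign-trackers their own plot.

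Overall responding will probably decline. Carry on through the fourth session regardless.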